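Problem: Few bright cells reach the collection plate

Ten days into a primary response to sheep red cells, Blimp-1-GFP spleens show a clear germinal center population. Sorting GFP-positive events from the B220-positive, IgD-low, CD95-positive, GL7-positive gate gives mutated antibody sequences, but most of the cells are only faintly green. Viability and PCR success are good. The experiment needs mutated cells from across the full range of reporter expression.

Most people first sort more spleens or delete the GL7 gate. More spleens reproduce the same bias, because brightening cells appear to lose GL7 and drift out of the gate. Deleting it recovers them but also lets in dim, largely unmutated cells.

Instead, keep the B220, IgD and CD95 gates and view GL7 against GFP. Mark detection with wild-type germinal center cells. The positive signal spans roughly 1.5 to 2 logs, and CD138 staining helps identify its bright portion. Retain your existing GL7-positive cells and add a region for GL7-low or negative bright cells. Continue to exclude GL7-negative dim cells.

Do not make up numbers with conventional B220-intermediate, CD138-positive plasma cells, which are bright but mostly germline at day 10. Use index data to separate them from the new region. Remove any light zone or dark zone gates, since bright cells can fall outside both.

Measure the gain in your own samples. Support for this pattern is modest, so sequence some added and some excluded cells against a follicular B cell background.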